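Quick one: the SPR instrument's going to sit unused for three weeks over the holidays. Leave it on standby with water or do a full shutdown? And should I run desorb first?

Do a full shutdown, and yes, run desorb first so that residual protein doesn't dry in the flow channels. Standby is generally intended for about four to seven days, depending on the model.

Assuming it's a Biacore, allow half a day:

- Dock a maintenance chip, since the cleaning solutions will ruin a working surface.
- Run Desorb and Sanitize to prevent microbial growth too. Keep the SDS solution at room temperature so it doesn't precipitate.
- Run the shutdown routine, following the prompts for water, 70% ethanol and air.
- Empty the bottles and waste, and release the peristaltic pump clamp if your manual calls for it.

Afterwards, prime with fresh filtered buffer and leave it on standby overnight to settle before the first experiment.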